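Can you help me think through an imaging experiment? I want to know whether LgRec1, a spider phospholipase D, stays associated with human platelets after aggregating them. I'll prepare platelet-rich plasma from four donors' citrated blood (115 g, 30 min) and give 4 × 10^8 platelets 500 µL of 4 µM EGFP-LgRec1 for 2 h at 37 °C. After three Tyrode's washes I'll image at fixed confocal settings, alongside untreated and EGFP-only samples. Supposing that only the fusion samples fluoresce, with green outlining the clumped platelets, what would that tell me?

What I see is the tag, so I need to ask whether anything besides bound LgRec1 could leave it on the platelets. The EGFP-only sample tests sticking to normal platelets, but the enzyme changes their lipids and aggregates them. Could that altered surface capture EGFP by itself? It would have to bind tightly enough to survive three washes. EGFP is very soluble, net negatively charged at this pH and has no appreciable affinity for lipids. Cleaving sphingomyelin or exposing phosphatidylserine makes the surface more negative, which should not attract it, and plasma proteins would compete for nonspecific sites. I find this much less likely than binding through an enzyme whose substrate sits in that membrane.

I also wonder whether the clumps could simply trap the labelling solution, since the unaggregated controls will wash more easily. But a protein this size should diffuse out of small aggregates in seconds to minutes, and three washes would, at a rough estimate, dilute free protein a thousandfold or more. Trapped fluid or ingested protein would also tend to give pockets or puncta, whereas the supposed signal follows the platelet outlines.

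Then I consider the citrate and the two hours of warm plasma. Citrate lowers the free magnesium that the enzyme needs, but the clumping in the fusion samples suggests that enough activity remains. Plasma proteases might release some EGFP, but that should wash away as it does in the control, weakening the signal without creating an outline.

I would read the result as good evidence that LgRec1 remains associated with the surface of the aggregated platelets after two hours and three washes. It would not identify the binding partner, which could be a lipid, a membrane protein or an adsorbed plasma component, or show that the retained enzyme is still active.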